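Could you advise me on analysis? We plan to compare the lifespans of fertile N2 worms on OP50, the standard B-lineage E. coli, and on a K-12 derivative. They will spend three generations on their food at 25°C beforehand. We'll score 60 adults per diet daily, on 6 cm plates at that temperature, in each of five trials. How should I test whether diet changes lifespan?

Whichever test you use will condense deaths at every age into one number. When a difference lives in just one part of a total, the unaffected parts water it down, and any that run the other way subtract from it. Microbiologists meet this when they dissolve all the stained biofilm in a well: a heavy ring at the surface can hide a strong response in the film on the bottom.

Your bottom film is early adulthood. At 25°C, more worms die before about day 10 on B-lineage food than on several K-12 foods, but the survivors last as long or slightly longer. The customary logrank test weights all death times equally, so late deaths can bury a 15% gain in mean lifespan.

Name the generalized Wilcoxon test, which emphasizes early deaths, as primary before you begin. In R, use `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. Report logrank (`rho = 0`) beside it, and plot daily mortality on a log scale to see when the diets differ. For the size of the effect, give the difference in Kaplan-Meier mean lifespan with its confidence interval, because a logrank p-value cannot bound it.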